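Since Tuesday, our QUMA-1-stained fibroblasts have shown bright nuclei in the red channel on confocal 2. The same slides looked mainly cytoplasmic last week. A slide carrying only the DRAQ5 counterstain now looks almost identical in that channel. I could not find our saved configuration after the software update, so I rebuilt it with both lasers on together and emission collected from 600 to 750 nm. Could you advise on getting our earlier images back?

The bright nuclei are almost certainly DRAQ5 being collected in your QUMA-1 channel, as your DRAQ5-only slide shows. With both lasers on, DRAQ5 is strongly excited, and its emission, from about 665 nm upwards, falls inside your 600 to 750 nm window. Your staining is probably fine.

The quickest way back is to open one of last week's raw files in the acquisition software and use its Reuse or Apply Settings function. If the update prevents that, read the laser lines, powers, detection windows, gain and pinhole from the metadata, which Fiji's Bio-Formats importer can also display. The facility manager may have a backup of the configuration too.

Failing that, build two sequential tracks. For QUMA-1, use only the 561 nm laser, or your nearest line, and collect about 590 to 650 nm. For DRAQ5, use only 633 or 640 nm and collect about 680 to 750 nm. The narrower QUMA-1 window costs some signal, but it matters because 561 nm also excites DRAQ5, so sequential scanning alone may not be enough.

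Check the DRAQ5-only slide first, at the gain you use for real samples. It should be nearly dark in the QUMA-1 channel, and if it isn't, lower the upper limit to about 635 nm. Then image a QUMA-1-only slide and one of last week's, which should look mainly cytoplasmic again, perhaps with some nucleolar signal. Stain a fresh one if it has faded. If crosstalk persists, use spectral unmixing with the single-stain slides, or switch future samples to DAPI or Hoechst if you have a 405 nm laser.

I would reacquire anything taken since Tuesday rather than try to subtract the DRAQ5, and compare intensities only against controls imaged in the same session. Once it works, export the configuration and keep a copy off the microscope computer.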